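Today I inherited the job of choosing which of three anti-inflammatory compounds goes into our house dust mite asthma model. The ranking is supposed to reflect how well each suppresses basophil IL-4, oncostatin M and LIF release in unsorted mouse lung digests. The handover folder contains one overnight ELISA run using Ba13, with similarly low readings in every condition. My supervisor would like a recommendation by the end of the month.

I cannot rank inhibitors until I have a response to inhibit. Those low readings may simply reflect Ba13, since targeting CD200R3 at 1 µg/mL can do nothing measurable in digested lung, although the basophils make the transcript. I will switch to crosslinking FcεRIα with 1 µg/mL MAR-1, which should bring out all three cytokines even in unprimed cells from naive mice.

The overnight incubation must go too. At 24 hours, I would have more background and no LIF increase to suppress, so I will stop at 3 hours.

This pattern has not held uniformly across labs. My first plate will therefore compare both antibodies with isotypes and untreated wells, at a million cells each. If MAR-1 raises IL-4, I can add compounds.

For each cytokine, I will calculate fractional inhibition as 1 − (MAR-1 minus isotype with compound)/(MAR-1 minus isotype with vehicle), checking viability alongside. Mite-exposed lungs will need their own baselines and basophil counts, because exposure can raise resting oncostatin M. I will not claim a direct basophil effect without purified cells.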